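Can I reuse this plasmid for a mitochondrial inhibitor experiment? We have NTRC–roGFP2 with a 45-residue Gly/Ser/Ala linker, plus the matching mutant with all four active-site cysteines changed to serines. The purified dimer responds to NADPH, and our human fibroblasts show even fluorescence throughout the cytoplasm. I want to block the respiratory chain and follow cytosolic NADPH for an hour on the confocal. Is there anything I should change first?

The natural first move is to transfect the plasmid you already have, and that is the right one here.

Linker length becomes a concern when this sensor has to enter mitochondria or chloroplasts. The 45-residue version can fail to accumulate there despite a targeting peptide, so for those jobs you would start with 30 residues. Your inhibitor acts on mitochondria, but you are measuring in the cytosol. The sensor needs no import, and the even fluorescence shows it is where you want it. Shortening would gain you nothing, since both lengths respond to NADPH about equally.

Record the 405/488 nm excitation ratio before and after adding the inhibitor. Run vehicle-treated cells on the same schedule to reveal any drift, and give cells expressing your inactive mutant the same treatment. Finish with dithiothreitol and peroxide to establish the fully reduced and oxidized limits.

Those last responses only calibrate the signal, because roGFP2 gives them even in the mutant. To support an NADPH interpretation, perturb NADPH supply and check that the response depends on active NTRC.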